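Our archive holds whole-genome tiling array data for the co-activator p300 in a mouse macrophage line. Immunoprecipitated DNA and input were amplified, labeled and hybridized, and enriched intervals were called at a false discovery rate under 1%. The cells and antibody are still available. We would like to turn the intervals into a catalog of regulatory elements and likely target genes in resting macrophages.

A probe reports a high ratio whenever its sequence is overrepresented in the precipitated sample. Roughly, that ratio is (specific recovery + background recovery) × technical bias. The statistical test asks whether the ratio is elevated, without asking which term raised it. A strict FDR therefore admits systematic artifacts, on arrays just as in sequencing.

Separating the terms takes independent information. Specific recovery of p300 comes from open chromatin, whereas the other terms can rise anywhere, and most of the genome is closed. Hence a closed interval is probably unbound. Promoters tend to be open, so such intervals chiefly add false enhancers and targets. In sequencing data they can exceed a quarter of calls.

The decisive operation is thus an intersection. Clear out routine artifacts, take the best-scoring window of about 250 bp in each interval, and retain it only if it directly overlaps a DNase-sensitive region. A map from resting primary macrophages is close enough, and ATAC-seq may also work. Store the other intervals, and process any comparison factor identically.

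The reasoning makes four checkable predictions. First, overlap should dwarf that of 1,000 size-matched random sets, drawn here from probes with usable input signal. Second, losses should be lighter among intervals centered within 500 bp of transcription starts than among distal ones. Very large losses suggest a poor antibody or map. Third, only retained intervals should routinely validate. Choose 10 to 15 at random from each of the retained, removed and open-but-uncalled classes, and perform qPCR on two independent ChIPs. Require a percent input at least double the average of two negative loci. Fourth, removed intervals should have far fewer motifs, active histone marks and partner factors. If they look or validate like retained ones, rethink the map or the filter. Then analyze promoter and distal motifs separately.

These checks matter because the direct evidence is slim and comes from shallow sequencing. Expect to forfeit some true sites, and remember that reusing the antibody cannot expose cross-reactivity. Do not extend the rule to pioneer factors, heterochromatin proteins or stimulated cells whose chromatin has changed.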